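**Choosing a partner sequence for pairwise RNA folding**

A pairwise stochastic grammar aligns and folds two RNAs together. Given identical sequences, it might be expected to match its parent single-sequence grammar. Instead, a pair grammar trained on ribosomal RNA overcalls base pairs when tRNA or 5S rRNA is aligned to itself. Sensitivity stays about the same, but positive predictive value (PPV) falls by roughly 10 percentage points.

PPV falls because the model predicts about a fifth more pairs with no net gain in correct ones, so a benchmark of sensitivity alone hides the loss. The model may overcall because it has learned that conservation signals pairing, but this has not been shown.

The effect is known for exact self-alignments of these short RNAs, using the most probable parse of a grammar with fixed parameters and no stacking or explicit loop lengths. Whether it extends to nearly identical partners, longer RNAs or thermodynamic methods is not established.

Pairwise folding remains the right approach when a moderately diverged homolog is available.

1. Choose a partner of 55–80% identity, the range emphasized in this model's training data. Expect both sensitivity and PPV to rise by about 20 points over the single-sequence grammar. Sensitivity gains extend across roughly 40–90% identity, but are slight at best above 90% or below 25%.

2. When benchmarking, train both grammars on the same structures and score only the target sequence. Calculate sensitivity as correct pairs divided by reference pairs, and PPV as correct pairs divided by predicted pairs, pooling counts across targets. Report the two separately. Sensitivity divided by PPV gives the number of predicted pairs per reference pair.

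3. To check your model, fold RNAs of known structure alone and against themselves, and bootstrap both measures. If only PPV falls, the model overcalls, so avoid identical partners. If neither falls, there is no sign of this bias, so proceed. If sensitivity falls sharply, inspect the implementation. If you cannot run the check, avoid identical partners.

4. For real predictions, use a moderately diverged homolog whenever you have one. If the only available partners are identical to the target, fold the target alone.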